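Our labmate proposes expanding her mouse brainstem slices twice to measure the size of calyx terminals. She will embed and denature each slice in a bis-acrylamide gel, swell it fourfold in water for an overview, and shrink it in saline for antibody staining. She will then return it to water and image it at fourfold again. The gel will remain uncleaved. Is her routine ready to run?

A set bis-acrylamide gel retains vinyl groups that can join a later polymerization. Where mouse brain is embedded again, quenching between castings improves fidelity, according to unquantified bench experience. Her second expansion, however, is just the same gel taking up water again. She adds no monomer and forms no second network, so there is no later casting to prepare for, whichever way the quench works. The routine is sound. She should stain, re-expand and measure the terminals as proposed, dividing lengths by the final expansion factor.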